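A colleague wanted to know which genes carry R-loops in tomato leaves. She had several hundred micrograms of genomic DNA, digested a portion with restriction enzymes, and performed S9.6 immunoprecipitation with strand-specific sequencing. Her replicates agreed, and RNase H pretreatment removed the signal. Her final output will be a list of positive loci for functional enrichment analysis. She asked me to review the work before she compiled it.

Restriction digestion is the standard preparation, and its weakness is that peaks spread outward to the enzymes' recognition sites. That matters whenever someone reads a peak edge as a hybrid junction, for example to measure R-loop length or position a boundary against a motif. For such questions I would request mung bean nuclease, at 5 U in 100 µl overnight at 37 °C, because it cuts junctions and largely preserves hybrids. S1 would be a poor replacement because it can misplace boundaries.

Her output, however, is a list of loci. A peak with some extra flanking DNA still identifies its locus, and nothing in her analysis uses junction coordinates. She also has ample material, so she needs no low-input procedure. Her restriction libraries are adequate.

I told her to proceed as planned: call peaks on each strand, retain those that reproduce and are sensitive to RNase H, assign them to genes, and run the enrichment against a suitable background, such as genes expressed in leaves. No new digestion is needed.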